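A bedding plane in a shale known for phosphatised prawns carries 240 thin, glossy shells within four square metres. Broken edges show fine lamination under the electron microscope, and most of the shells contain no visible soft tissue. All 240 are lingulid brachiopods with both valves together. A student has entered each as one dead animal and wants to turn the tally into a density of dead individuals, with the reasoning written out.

The usual approach counts each well-preserved skeleton as one death. Its flaw, where it has one, is that some animals leave skeletons without dying. Whether that matters follows from how the remains are produced.

Suppose D animals each contribute one skeleton at death, and shed skeletons add a further M. The number of skeletons present is then N = D + M, so D = N − M.

For the prawns in this shale, M could be large. Lamination could not be used to remove it, since thin-shelled prawn moults can retain even the fine inner laminae. One would have to identify carcasses by muscle, and moults by its verified absence where it is routinely preserved, supported by selective loss of the carapace.

The shells counted here belong to brachiopods. A brachiopod enlarges its valves by adding material and keeps them for life. It never moults its shell, so M = 0 and D = N. An empty pair of valves is still a dead animal, and the student's entries are right.

The calculation therefore takes the ordinary steps.

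1. Mark the boundary of the surveyed area, A, and include a shell only if its centre lies inside.

2. Count each pair of valves once, taking care not to count part and counterpart separately. Because all the valves are paired, no adjustment for loose ones is needed.

3. Set the number of dead individuals equal to that count, whether or not soft tissue remains. Here D = 240.

4. Divide by the area. The density is D/A = 240/4, or 60 individuals per square metre.

5. Report this as the density of preserved dead individuals on that surface. Shells can accumulate over time or be transported, so the figure does not by itself show that they lived or died together.

Searching for muscle or taking luminescence spectra would not change this count.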